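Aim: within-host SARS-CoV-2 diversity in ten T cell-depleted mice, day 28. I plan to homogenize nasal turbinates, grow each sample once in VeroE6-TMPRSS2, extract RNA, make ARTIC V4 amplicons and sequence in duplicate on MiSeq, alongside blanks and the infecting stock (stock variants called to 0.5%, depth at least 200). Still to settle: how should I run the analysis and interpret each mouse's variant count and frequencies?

I first want to know how many viruses actually found each culture. Catching a 1% variant with 95% probability takes about 300 infectious founders. With 10,000, sampling loss would be minor, but day-28 turbinates could plausibly supply only tens to hundreds despite abundant RNA. With 20 founders, I would miss a 5% variant about a third of the time. The expanded culture would still sequence beautifully, hiding that bottleneck.

Then I consider growth. One passage means roughly three to six replication cycles before the cells run out. A 1.5-fold advantage per cycle over five cycles takes a variant from 5% to about 29%. TMPRSS2 reduces the familiar selection for furin-site loss, but mouse-selected variants need not grow equally in monkey cells. New mutations, at roughly one to ten per million sites per cycle, will mostly stay rare, unless they arise early among few founders. Culture can therefore remove, amplify and occasionally add variants. Sequencing duplicates share all these distortions, and neither blanks nor stock reveal them.

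The stock threshold also worries me. At depth 200, 0.5% is one read, indistinguishable from error, and a real variant at that frequency is missed about 37% of the time. I would want roughly 5,000 reads, with ample input genomes, before calling a variant undetected at that level.

So I would sequence RNA directly from the homogenates, using two independent reverse transcriptions and ideally at least 1,000 genome copies each. I would trim primers, mask problematic sites, flag primer-mismatched amplicons, and retain variants above about 3% in both replicates at depths of several hundred or more. I would compare mice over shared callable sites and check calls against the deeply sequenced stock. If only cultures are available, I would report inoculum titres and describe the results as diversity of culturable isolates, with counts probably understating nasal diversity and frequencies unreliable as within-mouse values.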